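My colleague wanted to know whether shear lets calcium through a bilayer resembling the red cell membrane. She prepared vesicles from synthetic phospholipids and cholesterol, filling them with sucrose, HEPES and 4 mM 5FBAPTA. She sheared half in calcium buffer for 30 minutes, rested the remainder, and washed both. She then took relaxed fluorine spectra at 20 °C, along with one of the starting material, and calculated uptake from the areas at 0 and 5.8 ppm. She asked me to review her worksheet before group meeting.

A hurried calculation could mistake all the bound calcium for an effect of shear, when some was there initially and some may enter at rest. Her starting sample and resting portion cover both possibilities.

I also considered whether two areas could account for all the indicator. In real erythrocytes they may not. Something like a third of the chelated calcium seems to be held in a complex with protein, most likely hemoglobin, and gives no distinct line at 20 °C. That estimate is tentative, which is why red cell samples should be washed, lysed and examined at 37 °C, with the broad signal around 7.3 ppm measured and added to the bound pool.

Her vesicles imitate only the lipids of a red cell. Neither the membrane nor the filling contains protein, so the complex cannot form. Borrowing a red cell correction would inflate her answer, and her conventional analysis is the right one. The worksheet should run in this order.

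1. Confirm that the washes used calcium-free buffer of matching osmolarity, so that they removed escaped indicator without bursting the vesicles.
2. Phase all three spectra and apply consistent integration limits to the free line, F, and the calcium complex, B.
3. Evaluate B/(F + B) for the starting, rested and sheared samples.
4. Multiply each fraction by 4 mM to obtain chelated calcium per liter of vesicle interior.
5. Subtract the starting concentration from each of the other two, and divide by 30 minutes.
6. Take the resting rate away from the sheared rate to isolate the effect of shear.

She should also see a substantial free line in the sheared sample, because a nearly saturated indicator stops tracking entry. Provided that she does, she can present the values as average net uptake rates. Nothing here calls for breaking open the vesicles or booking a warmer run.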